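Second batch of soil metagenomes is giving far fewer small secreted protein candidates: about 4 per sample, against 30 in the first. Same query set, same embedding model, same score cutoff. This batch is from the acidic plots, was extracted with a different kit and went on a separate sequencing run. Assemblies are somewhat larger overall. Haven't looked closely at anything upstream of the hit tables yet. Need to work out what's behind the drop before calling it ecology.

My best bet is that short genes are being lost at assembly or gene calling. A larger assembly can still be more fragmented, and broken ORFs lose the N-terminus needed for a signal peptide call. Start by counting what survives each step in both batches: reads, contigs over 1 kb, complete small ORFs, predicted secreted ORFs and hits. The step where the ratio collapses tells you where to look.

If the loss is at contigs or complete ORFs, compare N50, read length, duplication and the fraction of reads mapping back. Then retrim, subsample to equal depth and assemble a few samples from each batch identically. Express hits per million complete ORFs, or per genome using single-copy markers.

Next most likely is a processing difference, which would show as good contigs but few small or secreted ORFs. Compare logs for minimum lengths, gene caller mode, software versions and failed jobs. Rerunning one first-batch sample through the current pipeline is the quickest test, as it should return its original count.

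If the numbers hold until scoring, look just below the cutoff. Acidic soils may carry more distant homologues that your queries barely recognise. Check the near misses with a profile HMM, and recalibrate against positives and decoys before lowering the threshold for both batches.

The kit could also have changed which organisms you sampled, since gentler lysis underrepresents Actinobacteria and spore formers. Check whether the taxa supplying your original hits are depleted, though low pH could do that too.

Because plot, kit and run all changed together, no reanalysis can fully separate them. If the drop survives these checks, re-extract three or four soils from each group with both kits and sequence them together, ideally with a mock community. A gap that follows the plots under both kits is good evidence for ecology. If no soil remains, compare public metagenomes spanning a pH gradient and report the confounding.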